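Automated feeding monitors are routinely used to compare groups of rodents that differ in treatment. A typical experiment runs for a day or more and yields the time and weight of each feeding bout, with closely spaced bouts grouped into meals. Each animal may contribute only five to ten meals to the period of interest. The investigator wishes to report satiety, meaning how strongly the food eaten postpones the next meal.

Satiety should be estimated from the relation between each intermeal interval and the gut fullness at its start. The familiar ratio of interval to meal size ignores food left from earlier meals and merges baseline waiting with the delay due to food. It tends to overstate satiety after small meals and understate it after large ones.

1. Choose one emptying constant, k, for all groups. Fullness x, in grams, is assumed to fall as dx/dt = −k√x, so k = 2√x₀/T if x₀ grams clear in time T. Without emptying data, take the k that best predicts held-out control intervals.

2. Set each animal's fullness to zero after a fast or long pause, using pretreatment records where available.

3. Work through the bouts in order, where gap is the time since eating last stopped:

   x_start[i] = max(0, √x_end[i−1] − k × gap/2)²

   x_end[i] = x_start[i] + grams[i]

4. Pair each complete intermeal interval with x_end for the last bout of the preceding meal. Separate light from dark and fasted from fed, since these differences can exceed drug effects, but carry fullness across phase boundaries.

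5. Fit `interval ~ fullness * group + (1 | animal)`, adding random slopes if estimable. The intercept estimates baseline waiting and the slope estimates delay per gram. Compare slopes and predicted intervals at matched fullness.

6. Check the line against a moving average of interval versus fullness, and compare its prediction errors with the ratio's. Expect wide scatter and weaker dependence in darkness. Repeat with k multiplied by 0.5 and 1.5.

7. Examine meal termination separately, by logistic regression of whether each bout ends the meal on fullness.

Support comes mainly from rats on one chow and is clearest for free feeding in the light phase. Persistently slowed emptying can resemble heightened sensitivity to fullness, so distinguishing them requires an independent measurement of emptying.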